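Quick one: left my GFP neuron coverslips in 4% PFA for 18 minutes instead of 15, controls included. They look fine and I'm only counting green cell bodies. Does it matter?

No, it doesn't matter. Eighteen minutes is well within the usual 10 to 20 minutes for 4% PFA, and three extra minutes won't change how many green cell bodies you count, especially with the controls treated identically. Wash three times in PBS if you haven't already, keep them in the dark and count as planned.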